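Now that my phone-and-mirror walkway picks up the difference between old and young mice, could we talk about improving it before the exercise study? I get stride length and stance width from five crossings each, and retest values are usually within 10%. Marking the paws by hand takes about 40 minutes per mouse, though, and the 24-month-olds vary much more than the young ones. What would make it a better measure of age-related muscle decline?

The biggest gain would come from automating the tracking and measuring speed. Stride length depends heavily on speed, so some of your age difference and scatter may reflect pace. Retest agreement within 10% is a good start.

- Train DeepLabCut or SLEAP on about 200 frames covering both ages, labeling the paws, nose and tail base. Validate it against your hand-marked videos from mice outside the training set.
- Film at 120 or 240 frames per second, with bright, flicker-free light, a fixed phone and a ruler at paw level.
- Collect eight to ten crossings from the old mice, keeping runs with at least three uninterrupted strides.
- Add cadence, duty factor and stride variability. Analyze stride with speed and body length as covariates, but report speed separately, since exercise may improve it.

Old mice really do vary more, so don't expect to remove all the spread. If each mouse repeats its own values, the variation is biological. Take two baselines, balance the groups on them, and size the study using the old animals' variance.

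Gait also reflects joints, balance and motivation, so tying it to muscle needs a direct measure. I'd add grip strength and endpoint gastrocnemius and soleus weights, or plantarflexor torque if you can borrow a rig. During the study, test about 48 hours after the last exercise bout to avoid measuring fatigue.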